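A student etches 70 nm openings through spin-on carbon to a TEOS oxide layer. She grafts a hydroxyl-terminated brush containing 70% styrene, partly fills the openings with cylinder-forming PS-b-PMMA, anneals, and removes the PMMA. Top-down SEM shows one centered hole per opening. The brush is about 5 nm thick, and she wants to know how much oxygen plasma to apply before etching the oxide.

Set the plasma time from a TEM cross section taken after PMMA removal, and be ready to clear tens of nanometers.

**1. Why is the brush thickness a poor guide?**

A brush that makes carbon PS-wetting can leave TEOS PMMA-wetting. The floor then collects its own PMMA layer, whose attached PS blocks pile up above it. The cylinder ends on this plug, which survives acetic acid and is hidden from above. Counting only the brush can fall short roughly tenfold.

**2. How can she predict a plug?**

She should anneal lamellar PS-b-PMMA, 1.25 periods thick, on brushed and bare coupons of both materials. With PS at the free surface, islands mean PS wetting and holes mean PMMA wetting. Bare oxide is her PMMA-wetting reference. Islands on brushed carbon together with holes on brushed oxide predict a plug.

**3. How does she finish the transfer?**

She divides the measured residue by the in-hole rate of a directional oxygen etch, adds overetch, and confirms that enough mask will remain. After both etches, she strips the mask and checks opening and diameter.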